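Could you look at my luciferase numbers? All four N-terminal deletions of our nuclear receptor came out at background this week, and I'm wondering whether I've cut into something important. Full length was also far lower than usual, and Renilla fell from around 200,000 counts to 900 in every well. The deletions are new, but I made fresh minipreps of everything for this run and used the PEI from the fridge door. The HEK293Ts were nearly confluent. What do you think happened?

The transfection almost certainly failed, so this run says nothing about your deletions. Renilla fell about 200-fold everywhere, including the full-length wells, and ratios from those counts aren't usable.

I'd suspect the minipreps first, since they were all new and can carry endotoxin or contain much less plasmid than A260 suggests. Check them on a gel and use transfection-grade preps. Next is the PEI, which can lose potency in the fridge, so thaw a fresh aliquot. Nearly confluent cells transfect less well, but rarely explain a drop this large alone. Bad lysis or detection is also worth excluding by reading an old positive lysate, if you have one, with fresh substrates.

To separate the causes, transfect an old, trusted Renilla prep and the new one, each with old and fresh PEI. Use cells at 60-70% confluence, 500 ng total DNA per well of a 24-well plate and 3:1 PEI to DNA by mass, complexed for 15 minutes in serum-free medium. A little GFP plasmid gives you a visual answer the next day. If everything fails, thaw new cells and try a commercial reagent.

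Once Renilla and full length recover, repeat the deletions with and without ligand, blot for expression, and confirm that the cuts spare the DNA-binding domain.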